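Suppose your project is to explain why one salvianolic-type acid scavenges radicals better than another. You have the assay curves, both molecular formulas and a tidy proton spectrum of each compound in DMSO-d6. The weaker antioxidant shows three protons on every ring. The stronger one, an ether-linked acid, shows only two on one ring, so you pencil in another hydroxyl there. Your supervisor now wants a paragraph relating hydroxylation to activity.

That hydroxyl may not exist. In these acids, aromatic and oxymethine signals can flatten into the baseline while everything else stays sharp, so your C–H count is only a minimum. Add a few microlitres of D2O to the tube and count again, watching for new peaks. If signals remain missing, run HSQC and HMBC near 328 K, because carbons can hide at room temperature too. Experience with this remedy is limited, so check your total against the formula. Then decide the substitution, and only afterwards explain the activity.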